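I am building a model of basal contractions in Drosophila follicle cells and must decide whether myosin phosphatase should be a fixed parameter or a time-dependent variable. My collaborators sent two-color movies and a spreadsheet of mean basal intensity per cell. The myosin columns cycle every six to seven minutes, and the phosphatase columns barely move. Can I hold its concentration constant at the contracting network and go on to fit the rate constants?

A cell's basal phosphatase total can stay constant while the protein repeatedly concentrates where myosin is. Your spreadsheet averages those gains with losses elsewhere, so fixing the concentration could bias your fitted rates. Remeasure both channels in a small, cell-anchored square on the medial patch, positioned using time-averaged myosin only. Correct bleaching, normalize, and compare with the whole-cell means. If only the local phosphatase oscillates, model patch and surrounding pools that exchange with a conserved total. Constrain their timing with the local cross-correlation peak, expecting phosphatase to trail by roughly a minute.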